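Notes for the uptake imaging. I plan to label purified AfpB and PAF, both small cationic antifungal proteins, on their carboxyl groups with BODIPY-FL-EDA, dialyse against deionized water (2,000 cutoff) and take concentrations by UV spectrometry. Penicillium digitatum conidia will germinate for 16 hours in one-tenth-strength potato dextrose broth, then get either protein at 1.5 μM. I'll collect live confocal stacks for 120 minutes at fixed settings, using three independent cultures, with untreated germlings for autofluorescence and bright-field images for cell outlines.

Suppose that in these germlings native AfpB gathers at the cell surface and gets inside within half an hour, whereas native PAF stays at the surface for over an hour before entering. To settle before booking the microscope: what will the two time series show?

The microscope follows the conjugates, so could the label change their timing? Each dye removes one negative charge and adds a small hydrophobic group. However, carboxyl coupling is directed away from the lysines that drive surface binding, and both proteins have compact folds held by disulfides. To erase a gap of more than twofold, the same chemistry would have to speed PAF considerably or selectively slow AfpB. With ordinary light labelling, modest shifts are much more likely. Free dye, at under 400 Da, dialyses out while the roughly 6 kDa proteins stay behind. Comparing when each signal moves inward also means that their brightness needn't match.

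I expect both series to begin with green fluorescence outlining the germlings, above the untreated background. AfpB should appear inside the bright-field outlines by about 30 minutes and continue to accumulate. PAF should still form a surface rim at 60 minutes, with internal signal emerging during the second hour or only just starting by the end. AfpB will be seen entering clearly earlier than PAF.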